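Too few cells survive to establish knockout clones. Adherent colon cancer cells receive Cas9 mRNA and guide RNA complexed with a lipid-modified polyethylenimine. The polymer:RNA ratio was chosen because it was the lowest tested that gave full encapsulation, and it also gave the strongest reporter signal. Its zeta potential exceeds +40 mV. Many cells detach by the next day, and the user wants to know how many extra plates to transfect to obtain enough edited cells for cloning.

Check the particle size before adding plates. A ratio that captures all the RNA can still be too low to keep these complexes dispersed, whatever their zeta potential. The resulting aggregates probably drop onto the cells and concentrate the dose, which would explain both the strong reporter signal and the losses. Cutting the polymer further may make matters worse.

1. Locate the ratio at which dye exclusion levels off. Make complexes at about two, four and eight times that value, plus your current ratio, all with the same total RNA.
2. Measure their diameters after the waiting time you really use, and in growth medium if possible. Micron-sized particles at the low end, with a few hundred nanometers higher up, are the main warning. An acceptable polydispersity index does not clear a sample.
3. Test the cause by mixing the aggregating composition at about pH 5.4. Compare size and viability with the original, and include wells given only buffer or only polymer. Improvement in both at an unchanged polymer dose implicates aggregation.
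4. Look for supporting evidence by following labeled RNA at around 4, 8 and 24 hours. Large puncta that arrive early are consistent with settling.
5. Measure editing directly, for example by digital PCR, in the dispersed preparations that cells tolerate. A severalfold loss of reporter signal may mean only a modest loss of editing. Favor a higher ratio over acidic mixing initially, since the latter may cut editing by up to about half.
6. Estimate the plates needed from the surviving cell count and editing frequency of the preparation you select.

The evidence behind this diagnosis is limited, settling has been inferred, and pH can affect properties other than size, so confirm the result in your line. If every preparation is dispersed and cells still die, investigate free polymer and total dose instead.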